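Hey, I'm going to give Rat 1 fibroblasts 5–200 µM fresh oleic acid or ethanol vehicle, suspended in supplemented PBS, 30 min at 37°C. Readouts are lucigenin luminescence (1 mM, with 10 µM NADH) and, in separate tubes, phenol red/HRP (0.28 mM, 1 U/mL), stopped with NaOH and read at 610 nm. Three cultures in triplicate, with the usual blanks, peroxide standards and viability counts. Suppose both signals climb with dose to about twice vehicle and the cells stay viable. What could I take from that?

The detail that matters is that the phenol red runs in separate tubes. Lucigenin at 1 mM can redox-cycle and make some superoxide itself, but it can't explain a peroxide rise in tubes that don't contain it.

Could oleic acid be acting directly on the reagents? It would have to inflate two different chemistries by about the same amount across the doses. Fresh oleic acid has only one double bond and oxidises very little in 30 minutes, so it supplies hardly any hydroperoxide to HRP. The NaOH swamps any pH effect on phenol red, and light or turbidity from the fatty acid itself would show in your cell-free blanks. I'd let that worry go.

You could take it that oleic acid dose-dependently increases reactive oxygen production by viable Rat 1 cells, to about twice vehicle on these readouts, consistent with superoxide forming and dismutating to hydrogen peroxide. Report the lucigenin as relative luminescence, and use your standards to give nanomoles of peroxide per million cells per 30 minutes, with n = 3 cultures.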